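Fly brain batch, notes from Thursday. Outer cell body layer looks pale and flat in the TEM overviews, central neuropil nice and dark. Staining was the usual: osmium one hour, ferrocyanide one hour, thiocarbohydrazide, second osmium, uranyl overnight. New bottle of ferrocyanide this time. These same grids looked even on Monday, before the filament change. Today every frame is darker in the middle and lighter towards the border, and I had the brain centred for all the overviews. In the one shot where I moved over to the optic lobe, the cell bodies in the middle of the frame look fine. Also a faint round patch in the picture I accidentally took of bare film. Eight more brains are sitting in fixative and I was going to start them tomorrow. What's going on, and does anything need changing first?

This is an imaging problem, most likely a camera gain reference that no longer matches the illumination after the filament change. The staining doesn't need changing. The same grids looked even on Monday, the cell bodies look fine when centred, and the patch appears on bare film. Centring each brain simply put the cell body layer in the pale border of the frame.

At the microscope, work through these in order:

1. Take an image with the grid out, at the overview settings. The round patch should still be there. Shift and spread the beam: a patch that stays fixed points to the camera correction, while one that moves or changes points to the illumination.
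2. Check filament saturation, gun tilt and shift, and condenser aperture centring, or ask whoever changed the filament. Centre the beam and spread it well beyond the camera's field.
3. Once the beam is aligned, acquire new dark and gain references with no specimen, at the usual voltage and mid-range counts. An old reference made with a brighter centre would overcorrect, giving just this dark middle.
4. If the patch persists, withdraw the objective aperture to see whether it contributes, and recentre it if so. Failing that, send the facility manager blank images with correction on and off.

The fix has worked when a blank image is flat and a retake of one of Monday's fields looks even. Check a blank again after a few days, since new filaments can drift as they settle.

Thursday's overviews may be usable after division by a heavily blurred copy of the bare film image, provided the settings matched, but retake any needed for intensity measurements.

The new ferrocyanide is cleared by Monday's images, so start the eight brains tomorrow as planned.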